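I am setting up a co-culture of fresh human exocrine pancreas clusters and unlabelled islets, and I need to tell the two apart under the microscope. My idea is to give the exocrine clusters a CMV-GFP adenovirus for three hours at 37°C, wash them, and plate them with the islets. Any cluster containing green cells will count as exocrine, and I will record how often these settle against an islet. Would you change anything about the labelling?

I would keep it as it is. Three warm hours with a constitutive adenovirus marks nearly all fresh exocrine clusters, and clusters are what you are counting.

Warm exposure does cost you labelled cells in a neighbouring kind of experiment, where Amylase-Cre and a floxed-stop GFP reporter are applied overnight to trace individual acinar cells after warm plating. There, 4°C is the better exposure temperature. Your GFP runs directly from CMV, and a few green cells are enough to identify a whole cluster, so you have little left to gain.

Add the virus soon after isolation and incubate for your three hours. Wash thoroughly to limit carry-over of free virus to the islets. Plate some treated clusters alone, to see when GFP becomes easy to score, and some untreated ones, to set the background. Bear in mind that a marked cluster can still contain dark cells, so keep your scoring at the level of whole clusters.

Label for three hours at 37°C and set up the co-culture as planned.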